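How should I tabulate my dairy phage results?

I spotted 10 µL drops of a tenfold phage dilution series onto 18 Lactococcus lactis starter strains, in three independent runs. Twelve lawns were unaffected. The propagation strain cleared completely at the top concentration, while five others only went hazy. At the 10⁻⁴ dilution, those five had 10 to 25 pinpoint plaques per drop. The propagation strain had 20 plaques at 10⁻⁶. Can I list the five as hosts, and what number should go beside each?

The usual approach is to call a strain a host if it gives plaques and then report efficiency of plating. Its flaw appears when concentrated phage leaves a hazy zone and no dilution gives plaques. Some such strains still produce progeny, so they need a measurement of titre change in broth before anyone classifies them.

Your five strains gave separate plaques at 10⁻⁴, however. Each plaque took repeated rounds of infection to form, so you have already shown replication. You can list them as hosts and build the table in the ordinary way.

1. For each strain and run, choose a dilution at which the plaques are separate and countable.

2. Calculate the titre as the plaque count divided by the product of the volume in mL and the dilution. For your propagation strain, this is 20 / (0.01 × 10⁻⁶), or 2 × 10⁹ PFU/mL.

3. Do the same for the five test strains. Counts of 10 to 25 at 10⁻⁴ correspond to between 1 × 10⁷ and 2.5 × 10⁷ PFU/mL.

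4. Divide each titre by the propagation strain's titre from the same run. The counts you quote give efficiencies of plating of roughly 0.005 to 0.013.

5. Report the mean and spread across your three runs. Counts this small are noisy, so use whole-plate overlays if you need to rank the five against each other.

6. Enter the twelve unaffected strains as "no effect in the spot assay", without an efficiency value.

Your plaque-based host range is six of 18 strains, including the propagation strain. Mention the haze and the small plaque size in a morphology column, and give the medium and incubation temperature in the legend. Neither the haze nor the low efficiency changes the host calls, and these five need no broth follow-up.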